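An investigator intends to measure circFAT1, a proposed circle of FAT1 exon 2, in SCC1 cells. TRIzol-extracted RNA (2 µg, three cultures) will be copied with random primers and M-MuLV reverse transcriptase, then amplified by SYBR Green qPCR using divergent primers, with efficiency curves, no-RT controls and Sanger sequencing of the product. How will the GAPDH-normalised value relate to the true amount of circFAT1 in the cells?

If this measurement turned out wrong despite good efficiency curves, clean no-RT wells and the correct sequence, I would look first at reverse transcription, since those controls largely take the cDNA on trust.

Could linear RNA have supplied the junction? M-MuLV can switch templates, and trans-splicing could join exon 2 of one transcript to exon 2 of another. Either product would amplify with divergent primers. But switching favours short stretches of homology and tends to produce varied junctions, so it is unlikely to yield one clean product joined exactly at the splice sites. Trans-splicing would give that exact join, but it is generally rare in mammalian cells, whereas a long second exon is a typical substrate for back-splicing. Either process would have to rival circle formation to change the interpretation, and I see no reason to expect that here.

I also wonder whether the enzyme could travel repeatedly around the circle, copying the junction several times. That can inflate estimates for circles of a few hundred bases. FAT1 exon 2 is roughly 3.3 kb, however, and randomly primed M-MuLV products are usually shorter than one lap, so I expect little inflation.

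Finally, the junction and GAPDH need not be converted to cDNA equally well, and qPCR efficiency curves won't reveal that. This affects the absolute ratio, but should be a fairly constant factor across identically handled cultures.

I therefore expect the normalised value to track the true amount of circFAT1 roughly in proportion, provided GAPDH is stable. It is a sound relative measure, although it does not give copies per cell. If direct evidence of circularity is wanted, I would compare junction and linear FAT1 signals after RNase R treatment, expecting the junction to survive much better, with some loss from nicking of so large a circle.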